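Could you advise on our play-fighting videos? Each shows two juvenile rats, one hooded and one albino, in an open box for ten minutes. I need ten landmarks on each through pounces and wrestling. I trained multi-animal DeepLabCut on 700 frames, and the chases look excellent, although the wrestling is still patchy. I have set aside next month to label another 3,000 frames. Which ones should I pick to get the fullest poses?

Your rats have different coats, which means a network can learn each one's landmarks as separate objects. Use that before spending the month. Multi-animal mode drops points while sorting tangled bodies into individuals, and thousands more labels are unlikely to change this much.

Move your existing annotations into a single-animal project, created with `multianimal=False`. Give it 20 body parts, running from `hooded_nose` to `albino_tailbase`, with no skeleton links between rats. Check that every transferred label belongs to the right coat, then retrain. You will now get all 20 predictions in every frame. If needed, add about 200 frames per round, rich in wrestling, until test accuracy flattens.

Experience with this approach is limited and mainly involves mice, so hand-label unused wrestles and chases. For each model, count predictions on the correct rat and landmark within your distance tolerance, then divide by all the points you labeled. Keep the higher scorer. Inspect pins closely, since hidden landmarks still get positions, and tally misplacements, part confusions, and identity errors separately.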